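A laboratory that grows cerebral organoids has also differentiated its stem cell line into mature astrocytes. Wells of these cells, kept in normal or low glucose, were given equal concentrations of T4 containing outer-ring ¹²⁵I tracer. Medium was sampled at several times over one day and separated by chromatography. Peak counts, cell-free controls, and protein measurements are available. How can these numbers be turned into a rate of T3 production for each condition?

A count reaches the medium's T3 peak only after T4 enters a cell, deiodinase-2 converts it, and the product survives and exits. That last step can fail in precursor-rich organoids, which therefore need assaying as sonicates. These wells contain mature astrocytes, which export T3, so the rate can be derived directly from medium.

Let f be the share of total counts in T3 after subtracting the cell-free control. Conversion removes either of two equivalent outer-ring iodines, and a tracer molecule carries its label on just one. Half the conversions thus yield labeled T3, while the rest yield labeled iodide. The converted share of T4 is therefore 2f.

If a well started with S pmol T4, it has released 2fS pmol T3. For P mg protein and t hours, it follows that:

Rate = 2fS ÷ (P × t).

Dividing by time assumes steady accumulation, so use samples from the linear range, with less than 20% of the T4 consumed. Compare the glucose conditions on this rate, which represents net T3 release by living cells.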